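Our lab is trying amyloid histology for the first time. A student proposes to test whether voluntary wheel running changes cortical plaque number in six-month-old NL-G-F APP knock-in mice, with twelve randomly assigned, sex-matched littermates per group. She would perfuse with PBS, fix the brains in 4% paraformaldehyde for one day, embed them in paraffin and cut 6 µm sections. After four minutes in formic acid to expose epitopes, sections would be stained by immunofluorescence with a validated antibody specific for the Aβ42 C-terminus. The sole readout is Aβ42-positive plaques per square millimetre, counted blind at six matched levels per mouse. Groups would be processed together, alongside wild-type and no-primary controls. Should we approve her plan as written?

The first thing to settle is whether this antibody can see this model's plaques. From what I know of NL-G-F mice, the Arctic mutation alters residue 22 of Aβ and can weaken binding by antibodies to the middle of the peptide. Her C-terminal epitope is unaffected, and the Iberian mutation strongly favours Aβ42 production. An end-specific antibody also avoids confusion with full-length APP.

Could processing hide or remove the deposits? One day of fixation followed by paraffin embedding is routine, and aggregated amyloid survives it well. Formic acid can dissolve amyloid from homogenates, but four minutes on fixed sections is ordinary retrieval. Processing both groups together keeps any modest loss from favouring one, and her controls should reveal nonspecific staining and autofluorescence.

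Saturation deserves more thought. Deposition in this line begins around two months and is extensive by six, so neighbouring plaques might merge. Yet even 200 plaques per square millimetre, each 25 µm across, would cover only about a tenth of the section. At that sort of density most remain countable in 6 µm sections, and the age leaves room to see a reduction.

Size also influences counts, because larger plaques intersect more sections. Shrinking a plaque from 25 to 20 µm would reduce its chance of being cut by about 16%. Her measure is therefore plaque density in sections, as it is in most plaque histology, and reporting it in her proposed units is accurate.

Finally, six levels should supply hundreds of plaques or more per mouse, making counting noise small beside differences between animals. If those differences are around 20%, twelve mice per group gives a good chance of detecting a change of about 25%. Subtler effects could be missed, but that is a reasonable sensitivity for a first study.

I am fairly confident that none of these concerns undermines her randomized, blinded comparison. Yes, approve the plan as written.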